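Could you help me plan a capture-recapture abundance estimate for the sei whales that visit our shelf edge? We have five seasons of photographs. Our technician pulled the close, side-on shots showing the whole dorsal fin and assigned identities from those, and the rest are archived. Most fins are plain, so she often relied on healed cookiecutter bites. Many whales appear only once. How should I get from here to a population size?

Reopen the archive before fitting anything. Sunken bite scars can be faint side-on yet clear as a whale approaches or departs. Your screening may therefore have split single whales into several identities, which inflates abundance.

1. Recover every frame with legible features, whatever its angle or range, even without the fin. Retain clear pictures of unmarked whales too.

2. Rate body images by adding focus (1, 4, or 9, best to worst) and contrast (1, 3, or 9). Totals through 4 are excellent, 5–7 good, 10 fair, and 12 upward poor. Add angle (1, 2, or 9) and fin visibility (1 or 8) only in a separate fin rating.

3. Rematch using each animal's best views from every side and angle. Two examiners should agree, citing a conspicuous feature and, for plain fins, multiple body marks. Check against any genotypes.

4. Count the identities that merge, since the advantage of angled views rests on limited observation. Check scar persistence on whales with distinctive fins, because loss rates are unknown.

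5. Build capture histories from a separate subset meeting uniform quality criteria, independent of how well marked each whale is.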